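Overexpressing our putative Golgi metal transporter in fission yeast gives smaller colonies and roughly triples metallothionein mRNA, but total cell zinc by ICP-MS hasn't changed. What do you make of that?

My best bet is that zinc has been redistributed. Moving it from the Golgi into the cytosol could induce metallothionein and slow growth without changing the total that ICP-MS measures. I would consider three explanations, in this order:

1. The protein releases zinc into the cytosol. Zinc-repressed genes such as zrt1 should then fall under mild zinc limitation, and cells lacking the ER zinc transporter Zhf1 should be especially sensitive to overexpression.
2. Overexpression is causing general stress, which can also induce the metallothionein gene zym1. Stress transcripts such as ctt1 and hsp16 would rise, and a weaker promoter such as nmt41 or nmt81 should help.
3. Another metal is being disturbed. Check copper, manganese and iron in your ICP-MS data, and test growth with any that have shifted.

The quickest check is qPCR for those transcripts. The most convincing is to compare vector, wild type and a transport-site mutant with matching abundance and localization. If the mutant loses both phenotypes, transport is the likely cause.

Spot all three on EMM with low, normal and 0.1 to 1 mM added zinc. Worsening with zinc suggests cytosolic excess, whereas rescue suggests a depleted Golgi. If you use nmt1, allow 16 to 20 hours without thiamine before sampling. Should the results remain unclear, a cytosolic zinc FRET sensor would test redistribution more directly.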